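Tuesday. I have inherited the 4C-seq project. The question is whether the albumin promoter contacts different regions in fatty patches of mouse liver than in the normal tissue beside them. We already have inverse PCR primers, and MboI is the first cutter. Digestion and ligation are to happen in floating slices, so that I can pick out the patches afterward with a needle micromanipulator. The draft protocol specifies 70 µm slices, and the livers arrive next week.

What has to work first? Although the readout is PCR, MboI must still cut inside crosslinked tissue, exactly as in Hi-C on sections. It does that poorly beyond about 10 µm, even with buffer on both faces. At 70 µm I would have convenient slices with few junctions to amplify. I'll cut at 8–10 µm, about one nucleus deep.

My worry is tearing, but fixation can supply the strength. I'll give small blocks 4 h in 1% paraformaldehyde at 17°C and quench with glycine. After lysis, the sections should tolerate the full hour in 1.2% SDS at 65°C, followed by 1% Triton X-100 for 15 min at 37°C.

Could a quick micrococcal nuclease digest justify the draft? No, because that enzyme works at thicknesses where MboI struggles. Its smaller size might explain this, though that is unproven.

The cutoff has little evidence behind it, and fatty tissue may differ. I'll therefore try MboI at 10, 20 and 50 µm, looking for a shortened smear that returns to a tight, high band after ligation.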